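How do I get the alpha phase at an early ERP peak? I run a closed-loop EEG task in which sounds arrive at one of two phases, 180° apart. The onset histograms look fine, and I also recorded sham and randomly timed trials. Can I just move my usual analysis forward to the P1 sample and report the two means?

You could end up reporting that both conditions reached almost the same phase, and blaming a trigger that worked. If your usual analysis filters in both directions, it sees the future. Later evoked activity probably drags both estimates toward one angle, so half a cycle of separation can shrink to a few tens of degrees within 60 ms. Clean onset histograms are no safeguard.

Use the endpoint-corrected Hilbert transform instead. Stop each unfiltered segment at P1 and compute its spectrum. Set negative frequencies to zero, double the positive ones, and multiply by the complex response of a causal band-pass covering individual alpha frequency ±25%. Transform back and take the angle of the endpoint. The means should stay nearly opposite, although this lagging estimate mostly describes alpha before the sound. Evaluate your trigger with segments stopping at onset.

The leakage explanation is likely but unproven. Try adding your average randomly timed response to the sham trials and running both analyses. If the two-way filter merges those conditions too, no phase reset is needed.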